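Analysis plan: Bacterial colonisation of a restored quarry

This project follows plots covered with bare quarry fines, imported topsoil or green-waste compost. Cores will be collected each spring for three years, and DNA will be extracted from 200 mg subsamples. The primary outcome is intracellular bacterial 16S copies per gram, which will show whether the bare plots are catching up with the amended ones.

Extraction will be chosen separately for each substrate. Retaining solids may help topsoil and compost, but even 200 mg of fines could sacrifice more DNA than their attached bacteria offer. Because published experience is inconsistent, we will check directly.

Replicates will receive known quantities of intact gram-positive and gram-negative cells. After washing, solids will be removed at 500×g and cells collected at 10,000×g. Pellets will be bead-beaten alone or reunited with their solids, keeping buffers unchanged. Wherever reunion lowers spike recovery by digital PCR, solids will be omitted or processed separately.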